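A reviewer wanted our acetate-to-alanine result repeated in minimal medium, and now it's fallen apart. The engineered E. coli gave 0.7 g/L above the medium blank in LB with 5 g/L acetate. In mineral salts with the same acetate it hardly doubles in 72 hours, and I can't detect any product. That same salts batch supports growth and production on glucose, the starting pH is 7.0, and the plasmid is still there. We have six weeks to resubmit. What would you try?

I'd grow the cells first, then give them acetate in minimal medium at high density. A culture that barely doubles may simply have too few cells to make detectable alanine.

Grow and induce in your glucose salts with 2 g/L acetate, and wait until the glucose has gone and acetate is falling. Wash twice, resuspend at OD 5 to 10 in salts with 2 to 3 g/L acetate, and shake well. Keep the ammonium in, since alanine needs it, and add 100 mM MOPS because acetate consumption raises the pH. Measure alanine and acetate at 0, 4, 8, 24 and 48 hours, with no-acetate and empty-vector controls.

In the same week, compare the producer, empty-vector host and wild type on 2 and 5 g/L acetate to separate the likely causes:

- Most likely, unadapted cells are inhibited by 5 g/L. If they grow at 2 g/L, passage them there twice, inoculate at OD 0.2 and feed acetate in portions.
- Alanine synthesis may drain pyruvate, which is scarce on acetate. If only the producer stalls, induce later and more weakly.
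- The host may use acetate poorly, particularly if it lacks ackA, pta or gluconeogenic genes. If only the wild type grows, rely on the dense suspensions or move the plasmid to a host that grows.

Also try 5 g/L acetate with a single 0.9 g/L dose of aspartate and a vitamin mix including thiamine and nicotinic acid. This gets some strains growing on acetate and keeps the medium defined. Aspartate can itself become alanine, so subtract a matched no-acetate culture and check that production continues after the aspartate has gone.

It's quite possible that LB supplied most of the alanine carbon, because a medium blank doesn't account for what cells make from peptides. Unless you already have it, run the producer in LB without acetate now. Order carbon-13 acetate and book the mass spectrometry too, since labelled alanine is the most direct answer to the reviewer.

Allow two weeks for these tests, two for biological triplicates and labelling, and two for writing. If strictly minimal medium still fails, use the aspartate medium with labelled acetate and report that the supplement is needed. Keep 0.5 g/L yeast extract as a last resort, since extract can restore growth without giving product from acetate. If little label reaches alanine, the conversion claim will need revising.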